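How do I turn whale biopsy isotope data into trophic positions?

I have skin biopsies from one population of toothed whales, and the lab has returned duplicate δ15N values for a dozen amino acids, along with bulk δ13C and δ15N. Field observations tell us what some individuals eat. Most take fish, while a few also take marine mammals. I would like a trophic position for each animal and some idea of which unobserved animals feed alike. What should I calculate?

Best answer: Try proline and phenylalanine, but test that pair on your known feeders first. The standard glutamic acid equation can put killer whales about two levels too low, because Glu − Phe widens less per trophic step than it assumes. Proline gives plausible values in Norwegian killer whale skin, but other labs' results are mixed, and it can misrank species.

1. Drop small chromatographic peaks, setting the cutoff where your duplicates start to disagree.

2. For animals with documented diets, calculate trophic position as TP = 1 + (Pro − Phe − 3.1)/4.5. Here 3.1‰ is the offset in primary producers and 4.5‰ is the enrichment per step.

3. Compare the answers with one plus the diet-weighted mean TP of their prey. This step matters most, and the references must match your species and tissue. If the estimates miss badly, do not rely on them. Otherwise, apply the formula to the remaining whales.

4. Calculate SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical standard deviations. Expect about 1.5 levels at TP 4. Compare animals only within one population and tissue, where much of that error is shared.

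5. Keep one enrichment factor for everyone. Rerun with 5.5‰ only as a sensitivity test, since that value was fitted to fish-eaters after the fact.

6. Regress Phe + Lys against bulk δ13C and δ15N. Strong relationships suggest different baselines, while weak ones among whales sharing waters favor trophic enrichment.

7. Seek occasional mammal-eating separately, because TP can miss it and threonine is undependable in skin. Cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage. Label the clusters with your known feeders, expecting some misassignments.

Report the positions as estimates, and remember that skin records only recent months.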